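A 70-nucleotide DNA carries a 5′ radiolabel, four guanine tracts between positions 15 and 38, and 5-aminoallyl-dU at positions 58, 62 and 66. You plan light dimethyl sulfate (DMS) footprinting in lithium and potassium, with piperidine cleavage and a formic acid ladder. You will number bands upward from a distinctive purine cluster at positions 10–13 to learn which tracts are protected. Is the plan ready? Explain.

**Model answer.** A nonstandard base is meeting reagents whose selectivity was defined on standard ones, and any additional reaction could yield products that get misidentified. Aminoallyl-dU does cleave in both reactions, and each such band passed during counting displaces later assignments.

To mislead, though, those bands must fall within or below the region being counted. Cleavage at position 58 leaves a labelled fragment of 57 nucleotides, while the last tract gives fragments of at most 37. The extra bands all run above the region of interest.

The plan is therefore ready. Read positions 10–38 conventionally, with A+G in the ladder and G in the DMS lanes, and identify protected tracts by their weaker normalised bands in potassium.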